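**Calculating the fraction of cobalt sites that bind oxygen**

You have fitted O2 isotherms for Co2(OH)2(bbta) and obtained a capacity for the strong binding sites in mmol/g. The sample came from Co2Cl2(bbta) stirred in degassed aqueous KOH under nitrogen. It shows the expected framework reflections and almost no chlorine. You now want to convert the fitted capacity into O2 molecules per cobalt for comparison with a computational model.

The detail that matters is the KOH. It can produce significant Co(OH)2 beside the framework, probably through hydroxide attack on cobalt, which degassing cannot prevent. Neither of your checks excludes this. Your calculation assumes that every milligram is framework, so a powder containing one-fifth nonporous impurity would understate occupancy by about a fifth.

**Diagnosis.** Findings on this side reaction are sparse and vary from lab to lab, so examine your own sample. Search for Co(OH)2 reflections at roughly 19°, 32.5° and 38° 2θ (Cu Kα). Their absence is inconclusive, because the impurity may be amorphous or obscured by cobalt fluorescence. Obtain a combustion analysis too. The activated framework should contain 23.25% C, 1.30% H and 27.11% N, and a shortfall in carbon and nitrogen suggests inorganic contamination or retained water.

**Remedy.** Unless the sample proves pure, prepare another with abundant weak base, which feeds in hydroxide at only millimolar concentration.

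1. Take fresh, desolvated Co2Cl2(bbta) and record its diffraction pattern.
2. Let it stand for 24 hours at room temperature in 1 M aqueous ammonia, using 100 mL for every 100 mg.
3. Filter and replace the solution twice, for three full soaks, to flush out chloride.
4. Transfer it to room-temperature water for three days with daily replacement, continuing until the liquid is no longer basic.
5. Filter off the powder, which should be yellow-orange, and wash it with methanol.
6. Degas it under vacuum at 160 °C for 12 hours, and handle it under nitrogen from then on.
7. Repeat the purity tests and measure chlorine, adding an ammonia soak if appreciable chloride persists. Look for a lone O–H stretch near 3648 cm⁻¹, a BET area around 1470 m²/g, and total O2 uptake around 7.6 mmol/g at 195 K and 1 bar.

**Calculation.** Fit isotherms from the verified material, then divide the strong-site capacity by 6.45 mmol of cobalt per gram to obtain O2 per cobalt.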